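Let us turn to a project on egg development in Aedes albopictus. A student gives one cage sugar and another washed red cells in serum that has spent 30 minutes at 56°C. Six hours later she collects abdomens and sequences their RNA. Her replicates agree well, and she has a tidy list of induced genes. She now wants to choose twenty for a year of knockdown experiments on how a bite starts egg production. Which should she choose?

These counts arise as mosquitoes respond to whatever reaches the midgut, where blood proteins can stay active for hours. Heating disables some of those proteins and can shift hundreds of mosquito genes, including genes for oogenesis. Her list may therefore omit her best candidates. Before choosing, she should split each donor's serum, heat half, mix each half 1:1 with the same washed cells, and feed both alongside sugar. She should pick candidates from unheated versus sugar. The evidence is limited, so unheated versus heated will show how much heating matters in her colony.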